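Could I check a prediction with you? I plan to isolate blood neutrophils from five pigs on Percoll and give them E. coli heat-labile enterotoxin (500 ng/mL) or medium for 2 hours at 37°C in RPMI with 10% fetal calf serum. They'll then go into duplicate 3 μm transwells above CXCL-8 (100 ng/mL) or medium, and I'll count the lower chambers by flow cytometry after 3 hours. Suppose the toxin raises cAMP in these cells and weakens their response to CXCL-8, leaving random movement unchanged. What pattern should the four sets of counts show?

Transwell chemotaxis was developed largely with human neutrophils. It relies on cells that recognise the attractant, squeeze through 3 μm pores and remain recoverable for several hours. Pig neutrophils meet these requirements. Their notable difference, a poor response to the formyl peptide fMLP, is irrelevant here because they respond to CXCL-8, and 100 ng/mL is a reasonable dose.

Five hours after toxin addition, cell death could conceivably masquerade as reduced migration. To explain a halving of the count, however, the toxin would have to disable roughly half the cells that would otherwise cross. Heat-labile enterotoxin activates adenylyl cyclase through Gs and does not lyse cells, while raised cAMP generally delays neutrophil apoptosis. Such losses in serum-containing medium are therefore unlikely, and general killing would also tend to lower migration towards medium alone.

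Cells might also cross but remain stuck beneath the filter. Raised cAMP tends to reduce neutrophil adhesion, so any difference in recovery would more probably soften the predicted inhibition than create it.

The highest counts should come from untreated cells above CXCL-8. Toxin-treated cells above CXCL-8 should give fewer, remaining above background if inhibition is partial and approaching it if inhibition is complete. The two groups above medium should give low, approximately equal counts. Within each pig, the CXCL-8 count minus its matching medium count should therefore be smaller after toxin treatment, even though absolute counts differ between animals.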